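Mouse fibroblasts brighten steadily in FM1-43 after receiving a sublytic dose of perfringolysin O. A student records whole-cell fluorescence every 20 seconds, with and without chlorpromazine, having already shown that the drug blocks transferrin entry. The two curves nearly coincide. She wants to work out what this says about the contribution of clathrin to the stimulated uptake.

Fluorescence accumulates whenever dye reaches additional membrane, whether through endocytosis or injury. As a simple model, write the toxin-induced signal at dose d as E(d) + L(d), where L is injury-related. A drug that blocks a fraction b of E gives (1 − b)E(d) + L′(d). Subtraction yields:

Observed reduction = bE(d) − [L′(d) − L(d)].

Coinciding curves therefore imply b = 0 only if the bracket vanishes. Because L′ arises with both agents present, testing each separately cannot establish that.

It follows that she must measure the propidium iodide-positive fraction during uptake with vehicle, drug, toxin and both. She should lower d until the drug adds no damage and positivity is below about 5%, while stimulation remains measurable. Failing that, she needs another inhibitor.

To remove starting brightness and baseline drug effects, she divides F(t)/F(0) by the same quantity in the matching toxin-free group. She then compares curve areas within experiments and confirms with unrelated, equally controlled perturbations.

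The injury term is hypothetical, and evidence for sensitization comes from pneumolysin-treated glia. Her counts will test whether it applies.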